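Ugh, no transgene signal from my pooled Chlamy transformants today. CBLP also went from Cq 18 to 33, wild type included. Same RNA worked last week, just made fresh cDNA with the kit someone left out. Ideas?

The cDNA synthesis almost certainly failed, probably from dead reverse transcriptase in the kit left out. A 15-cycle shift in CBLP is roughly 30,000-fold less template, so today's result says nothing about your transgene.

Remake cDNA from a couple of samples with a properly stored kit, checking that primers and enzyme both go in. Run CBLP on it alongside last week's cDNA, today's cDNA and a no-RT control.

- If only today's cDNA fails, remake the rest and retire that kit.
- If both recent batches fail, check the RNA on a gel and re-extract if it has degraded.
- If last week's cDNA also fails, replace the qPCR mix and primer dilutions, and check the cycling program.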